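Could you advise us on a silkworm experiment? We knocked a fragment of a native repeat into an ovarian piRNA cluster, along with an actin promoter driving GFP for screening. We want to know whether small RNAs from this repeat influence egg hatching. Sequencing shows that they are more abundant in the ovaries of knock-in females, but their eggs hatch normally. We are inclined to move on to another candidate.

Delete the actin-GFP cassette, promoter included, and measure hatching again before dropping this repeat. A strong promoter within a cluster may leave its small RNAs plentiful but inactive, so your libraries cannot establish that you delivered a working dose.

1. Use Cre if the cassette lies between loxP sites, then breed Cre away. Failing that, delete it by editing or rebuild the line. Check by PCR that the repeat fragment survives.
2. Rear parental, GFP-positive and cassette-free moths in a matched background. Score hatching and sequence ovarian small RNAs in each, basing your decision on the cassette-free females.
3. Examine the cluster's other piRNAs. An empty, unmarked insertion controls for disturbing the site.
4. Seek a separate way to boost RNAs from the endogenous repeat, and verify the increase in ovaries. Do not assume that Kipferl loss, a candidate tool in flies, transfers to moths.

This concern rests on very limited Drosophila evidence, and its mechanism is untested. Your comparison will show whether it applies here. Normal hatching with elevated RNAs after deletion would support a negative result at that dose.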